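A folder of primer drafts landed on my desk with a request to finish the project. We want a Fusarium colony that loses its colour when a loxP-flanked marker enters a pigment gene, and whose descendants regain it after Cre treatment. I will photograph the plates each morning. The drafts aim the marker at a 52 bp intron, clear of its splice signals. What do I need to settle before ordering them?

The colour in my final photographs will come from a gene that still carries one 34 bp loxP site, because Cre leaves that behind. So I need to choose the position for the leftover piece. The full cassette switches the gene off from either a short intron or just upstream of the start codon, so a white parent tells me nothing about later recovery.

In Fusarium, the scar in a short intron can substantially impair function even with the donor, branch point and acceptor preserved. Just upstream of the start codon, it can be nearly harmless. That is enough reason to drop these drafts.

Results differ between labs, so my own gene needs a comparison. After confirming excision by PCR, I will grow equal plugs of excisants, wild type and disrupted parent together, noting when colour appears and how deep it gets.

I will order primers for insertion 7 bp upstream of the start codon. I expect colour to be largely restored, and will move to scarless replacement if it is clearly late or weak.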